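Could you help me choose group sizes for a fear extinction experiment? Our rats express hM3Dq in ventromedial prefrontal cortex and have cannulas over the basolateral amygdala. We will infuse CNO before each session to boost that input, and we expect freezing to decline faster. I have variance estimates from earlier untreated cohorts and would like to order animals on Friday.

Hold the order, because your power calculation assumes a boost you have not measured. Activating hM3Dq on these terminals can suppress transmission, so provisionally expect to lose about a third in slices. Evidence is thin, results across labs are mixed, and behavioral consequences are unknown.

Check by co-expressing channelrhodopsin and recording light-evoked excitatory currents in amygdala slices before and during 10 μM CNO, alongside channelrhodopsin-only controls. Calculate 100 × (CNO − baseline)/baseline and test it two-sided. Size an activation cohort only if transmission rises. Otherwise, validate another way to drive the input.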